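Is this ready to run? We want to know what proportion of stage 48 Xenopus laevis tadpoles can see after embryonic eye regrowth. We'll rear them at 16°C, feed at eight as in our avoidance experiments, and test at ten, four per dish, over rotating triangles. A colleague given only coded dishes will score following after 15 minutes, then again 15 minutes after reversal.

Best answer: Most people would ask about observer bias, but your coded dishes cover that. I'd look instead at the gap between the ability you want to count and the performance you can observe. When a positive result takes both the ability and some further response, individuals lacking only the response are counted as lacking the ability. Drug screens against the parasite Theileria meet this when they rely on infected cells ceasing to grow: a compound can cut parasite numbers while growth continues, possibly because enough parasites remain.

Your further response is swimming. A motionless tadpole has no direction, however good its eye, and practical experience suggests that satiated ones often stay motionless. Two hours after breakfast, you'll probably underestimate how many see, and may decide that regrown eyes work badly. Excluding the still animals would shrink your sample.

So change the feeding before you start. End the last meal 24 hours before testing by transferring every group to clean medium, since tadpoles filter whatever remains suspended. Omit the eight o'clock feed, test without food, and feed as soon as you finish. Meals before and during avoidance training help learning, but that rule doesn't extend to pattern following. Neither the size of the effect nor the ideal fast is established, so pilot the 24 hours on normal siblings. Most should swim, follow and remain healthy.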